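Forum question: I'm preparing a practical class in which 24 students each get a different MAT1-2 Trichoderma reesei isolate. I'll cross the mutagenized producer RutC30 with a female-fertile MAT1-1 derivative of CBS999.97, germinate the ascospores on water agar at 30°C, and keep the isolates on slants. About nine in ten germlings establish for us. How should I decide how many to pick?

Best answer: Most people would worry about picking up parental conidia, but those barely develop on water agar.

Look instead at the fact that you can only collect survivors, and one parent has a damaged genome. When some meiotic products die, alleles that travel with them become scarce, however randomly you pick. RutC30 is that parent, and in this cross MAT1-2 is the scarce type, though spore death from rearrangements remains an unproven explanation. Picking for 1:1 would leave nearly half your class without a culture.

Size the job from the frequency among all viable progeny, about 0.27 for this pair. Ignore talk of a MAT1-2 bias in good secretors, which is only enrichment over that low baseline. You need about 89 typed isolates on average, or 117 for 95% assurance of getting 24. At your establishment rate, that means 130 germlings. Spread about 30 ascospores per plate, wait at least 48 hours, and take every germling on each plate you use.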